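This entry is for choosing the spectrum of a chirp meant to evoke larger auditory brainstem responses (ABRs) than a click. It is tempting to assume that a chirp merely time-shifts each cochlear region's response, and to move energy toward low frequencies, where dispersion is greatest. In normal-hearing young adults, with stimuli matched in energy to a white click at 90 dB peak-equivalent SPL, this reduces the benefit. A white chirp substantially enlarges wave V and, less so, the wave-I trough, whereas a pink (1/f) chirp gives a much smaller wave-V gain and little or no wave-I gain.

With either spectrum, expect the response from below 0.5 kHz to grow by roughly 40% over a matched click. With pink, however, higher bands shrink, by up to about a third at the cochlear base. With white, they change little.

Chirps synchronize responses by offsetting the cochlear travelling-wave delay. The basal loss probably arises because intense low frequencies also excite the base, and a chirp staggers this drive against the high-frequency drive, so the two responses sum less well. Adaptation or suppression by the early low frequencies could also explain it.

For such listeners near this level, use a white spectrum. One suitable chirp spans 0.25–8 kHz, compensates a delay of 4.54 × f^(−0.436) ms, with f in kHz, and has the energy of a white click at 90 dB peak-equivalent SPL. Judge any chirp against a click of identical spectrum and energy, and record both, since time-shifting click responses cannot reveal a loss.

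If you need a tilted spectrum, record clicks and chirps with that spectrum and with white in the same listeners, in quiet and in spectrally matched noise highpassed at 2 kHz (80 dB SPL before filtering, for this stimulus level). Subtract masked from quiet responses to isolate the basal contribution. One way to score it is to align the click and chirp waveforms, integrate absolute amplitude over 2–9 ms and calculate 100 × (chirp − click)/click, where negative values indicate a loss.

These expectations hold for this delay curve and level, at 20 stimuli per second. At other levels or chirp slopes, or in infants or listeners with hearing loss, start with white anyway, as it costs little, but run the check before replacing an established protocol. The time-shift picture remains a fair guide to white-chirp band amplitudes above 0.5 kHz, and a tilted chirp that shows no basal loss and matches white's benefit in quiet can stay. Otherwise, default to a white chirp.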